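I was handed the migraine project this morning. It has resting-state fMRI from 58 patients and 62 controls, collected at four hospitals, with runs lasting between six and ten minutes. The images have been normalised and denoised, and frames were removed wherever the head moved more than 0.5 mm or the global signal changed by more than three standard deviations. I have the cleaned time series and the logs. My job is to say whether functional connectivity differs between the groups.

Each connectivity value comes from whichever frames survived scrubbing. Someone who lay quietly between frequent jerks keeps a short, calm-looking record, and frames cut for signal jumps need not involve much movement at all. If I check only mean displacement, that person looks ordinary despite noisier or biased estimates. Should patients lose more frames, I could mistake that for migraine. I need to test the loss itself.

First, I'll list three numbers per person: mean displacement over retained frames, frames scrubbed and proportion retained.

Second, I'll fix 1,000 random grey matter voxels and correlate every connection among them with each number across participants. I'll do this hospital by hospital, since site differences could confound pooled correlations.

Third, I'll repeatedly permute each number across participants to get a null distribution. Overlap is the area under the lower of the observed and null density curves. I want over 95% for all three, and a pass on motion cannot excuse failing the others.

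Fourth, if anything fails, I'll reconsider the denoising and inspect each person's connectivity histogram, which should peak near zero with a slightly positive mean. I'll exclude corrupted images, unfixable normalisation failures, and anyone above Q3 + 3 × IQR for motion or below Q1 − 3 × IQR for proportion retained, using this sample's quartiles and interquartile range. Counts would unfairly penalise my longer runs.

Fifth, I'll recompute all three overlaps. If one still falls short, I can drop people one at a time, lowest proportion first, stopping when everything passes. Needing many removals would mean the denoising must change instead.

Finally, I'll settle this before comparing groups and report every overlap before and after exclusions. The cutoff is conventional and thinly tested, and excluding until I pass flatters the check. Passing would indicate little widespread linear dependence on these measures, without clearing each connection.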